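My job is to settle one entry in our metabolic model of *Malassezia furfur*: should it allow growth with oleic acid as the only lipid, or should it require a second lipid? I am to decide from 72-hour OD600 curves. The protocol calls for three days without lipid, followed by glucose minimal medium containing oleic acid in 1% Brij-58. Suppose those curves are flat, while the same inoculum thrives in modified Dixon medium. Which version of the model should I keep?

I can't justify a second lipid requirement from those curves. Starved *M. furfur* in minimal medium can fail to grow on oleic acid in Brij-58 even though the acid is usable. The cause is unknown, so I shouldn't encode it as a transport defect either. The Dixon wells tell me only that the inoculum is alive. A false requirement would carry through to every medium I design with the model.

What I need is a plate using Tergitol NP-40, which supports growth with oleic acid but not by itself. I'll make 10 mM oleic acid in 10% Tergitol, warm and filter it, and dilute it tenfold into minimal medium. Because my decision hangs on absent growth, I'll compare 1% Tergitol, 1% Brij-58 and no detergent, each with and without 1 mM oleic acid, alongside Dixon medium.

I'll read for 72 hours at 33°C, subtract cell-free blanks and check the wells microscopically. Weak growth must exceed its carrier-only control, since carried-over lipid could produce it.

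If oleic acid passes that test in any carrier, I'll allow it as the sole lipid. Until then, I'll leave the entry unresolved.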